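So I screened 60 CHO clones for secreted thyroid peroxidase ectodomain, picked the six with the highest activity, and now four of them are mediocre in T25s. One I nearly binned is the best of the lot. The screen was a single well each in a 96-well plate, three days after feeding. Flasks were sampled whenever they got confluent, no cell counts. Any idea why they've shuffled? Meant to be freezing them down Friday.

Most likely both rankings reflect cell number and timing as much as secretion per cell. A well with more cells looks like a better producer, and a slow flask has longer to accumulate enzyme. Picking the top six from single wells also selects lucky readings, so some were bound to fall back. Real loss of expression is possible, particularly with mixed clones or without selection, but these data can't show that.

Freeze on Friday anyway. Bank two or three vials each of all six, the surprise winner and any runners-up you still have, ideally from subconfluent cultures, and choose afterwards.

To rank them, seed triplicate 24-well wells at 100,000 viable cells each. The next day, change to 0.5 mL of fresh medium, collect exactly 24 hours later and count the cells. Divide activity by cell number, ideally averaging the final count with one from a spare well at the medium change. Assay everything together, and favour clones that both produce and grow well.

Keep the medium and any hemin supplement identical, because TPO activity depends on heme loading, and include a medium blank. A blot of the supernatants will separate poor secretion from inactive protein.

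Retest the best three after three or four weeks of passaging. If one steadily declines, go back to its early vial and subclone it.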